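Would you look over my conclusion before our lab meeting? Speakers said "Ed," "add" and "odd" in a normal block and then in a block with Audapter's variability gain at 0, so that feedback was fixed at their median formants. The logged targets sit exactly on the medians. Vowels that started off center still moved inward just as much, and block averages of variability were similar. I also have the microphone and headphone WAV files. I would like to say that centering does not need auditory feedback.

That claim would treat auditory deviation as absent when your speakers may have received a good deal of it. Perfect targets show what Audapter was asked to do. It carries out the request with imperfect formant estimates and filters, and against small natural deviations those errors can leave roughly half. That estimate rests on limited mid-vowel evidence, and whether people hear the residual is untested, so work from your own files.

1. Measure F1 and F2 in both sets of WAV files using an offline tracker unrelated to Audapter.
2. Take matching averages at 40–60% and 5–30% of the vowel. The early window is crucial because it supplies the feedback for correction.
3. Calculate c = 1200 × log2(F / baseline median), with a separate offline median for every speaker, vowel and window. Each token's distance is D = sqrt(c1² + c2²).
4. Give each speaker a ratio, R = mean headphone D / mean microphone D.
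5. Make sure the normal block comes out near 1. Review the tracks, since measurement noise and constant offsets can enlarge the apparent residual.
6. Before seeing the ratios, commit to excluding failures, such as R of 1 or above at gain 0. Still report the whole sample's values.
7. Reexamine production in bins of about 15 trials, because block averages can hide growth in distance over a few dozen trials. Use 95% ellipse areas to distinguish spread from drift. Evidence that attenuation increases spread is only suggestive.

If much deviation remains, tell the lab that reducing it to the measured fraction did not detectably change centering. Independence from auditory feedback would require negligible heard deviation from early in the vowel. For any follow-up, pilot gain 0 first and select the setting from the recorded output.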